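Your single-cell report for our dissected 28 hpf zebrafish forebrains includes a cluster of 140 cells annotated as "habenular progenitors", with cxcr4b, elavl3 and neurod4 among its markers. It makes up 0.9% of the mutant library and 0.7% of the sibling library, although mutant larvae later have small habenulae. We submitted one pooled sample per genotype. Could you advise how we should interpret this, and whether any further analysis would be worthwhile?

We would treat that annotation as provisional. Expression of elavl3 and neurod4 suggests newly differentiating neurons, and cxcr4b is not specific to the habenula. At 28 hpf, epithalamic cxcr4b mainly marks pineal projection neurons, with at most a few habenular cells on the left. The cluster may therefore be largely pineal, and could persist even if habenular progenitors fail to form.

The 0.9% and 0.7% figures establish neither a difference nor that habenular progenitors are preserved. With one pool per genotype, dissection variability cannot be separated from a genotype effect.

A focused reanalysis is worthwhile. We would subcluster these cells with their dorsal diencephalic neighbours and compare pineal markers (noto, otx5, crx), habenular neuron markers (pou4f1, gng8, both probably absent this early) and olfactory placode markers (six1b, epcam), since that tissue also expresses cxcr4b. Separately, we would look for cells expressing dbx1b with pcna or mki67, as the true progenitors may sit within a larger cycling cluster. Any genotype differences would remain exploratory.

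Before buying more sequencing, run HCR for dbx1b, cxcr4b and otx5 at 28, 36 and 48 hpf on about ten embryos per genotype and stage. Score habenular cxcr4b at 36 hpf, separately from the pineal, and confirm with pou4f1 (brn3a) at 48 hpf. A small dbx1b domain from the outset would suggest impaired specification, whereas a normal start would favour later defects, testable with EdU, HuC/D and cleaved caspase-3. If you then need expression comparisons, submit at least three independent pools per genotype from the stage when they first diverge.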